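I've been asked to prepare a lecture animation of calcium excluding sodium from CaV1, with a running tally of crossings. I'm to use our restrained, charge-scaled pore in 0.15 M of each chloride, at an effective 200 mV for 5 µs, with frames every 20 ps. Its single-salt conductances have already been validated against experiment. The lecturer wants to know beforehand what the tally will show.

My first thought is that the force field might mishandle the ions, but the conductance validation is reasonable reassurance there. What bothers me more is that we're hurrying a competition along with a big external push. If the loser loses because its way is barred, enough pushing may let it through. Tests of each competitor alone can't reveal this, since nobody is there to bar the way.

Sodium alone actually conducts about ten times better than calcium in this model. It loses in a mixture because it must squeeze past two bound calcium ions. A strong field probably disturbs those ions or makes the squeeze easier, though I can't say which. So the tally will flatter sodium, and the students would watch a calcium channel apparently failing to select.

I'll tell the lecturer to expect a near draw at 200 mV, whereas the same pore scores about 35 to one at 100 mV. That is a property of the simulation, and I shouldn't suggest that real channels do it.

I'll halve the field, and confirm that scaling factor times field times box height comes to about 100 mV. Five microseconds should then show around twenty calcium crossings and probably no sodium, or one. I can cut the waiting in the edit. The caption will state the effective voltage, and any numerical ratio will come from much longer sampling at that same voltage.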